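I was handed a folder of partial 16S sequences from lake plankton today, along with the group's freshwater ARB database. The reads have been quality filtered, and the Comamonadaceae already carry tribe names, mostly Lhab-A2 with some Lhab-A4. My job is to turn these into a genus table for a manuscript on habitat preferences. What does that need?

It's tempting to sum everything beginning with "Lhab" as *Limnohabitans*. But Lhab-A2 apparently holds a *Polaromonas*-related lineage alongside genuine *Limnohabitans* (LimD), so I could be blending two ecologies. With so few informative bases, the database's own alignment could create false groups, and high bootstrap values wouldn't warn me.

My priority, then, is to ungap references and reads and run them through MAFFT together. I need references from across each tribe, plus nearly complete sequences from cultured *Limnohabitans*, *Polaromonas*, *Rhodoferax*, *Curvibacter* and the remaining neighbours. A genus I omit can't attract its misfiled relatives.

After model selection, I'll run likelihood and Bayesian trees, both untrimmed and cut to our region, and compare them with trees from the old alignment. Does each tribe hold together? If it divides, which side takes our reads?

I'll name a genus where the realigned placement survives trimming and any available probe sites agree. The rest keep their family and tribe names, including Lhab-A4, whose genus is unresolved. I should also mention that LimD rests on environmental sequences alone.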